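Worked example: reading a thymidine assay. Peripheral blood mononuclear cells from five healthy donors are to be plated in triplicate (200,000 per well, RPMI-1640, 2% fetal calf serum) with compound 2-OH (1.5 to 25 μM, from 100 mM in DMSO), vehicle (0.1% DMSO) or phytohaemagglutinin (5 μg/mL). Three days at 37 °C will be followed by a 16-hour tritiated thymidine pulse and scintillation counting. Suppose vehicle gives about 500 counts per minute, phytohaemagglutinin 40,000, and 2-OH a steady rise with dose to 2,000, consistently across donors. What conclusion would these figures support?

Thymidine incorporation measures DNA synthesis during the pulse, and dividing by the vehicle count gives a stimulation index. Phytohaemagglutinin gives 40,000/500 = 80, confirming that the cells can respond strongly. The top dose of 2-OH gives 2,000/500 = 4. After subtracting the baseline, that is 1,500/39,500, or about 4% of the phytohaemagglutinin response.

Could the solvent account for the rise? Diluting a 100 mM stock to 25 μM is a 4,000-fold dilution, so the top dose brings only 0.025% DMSO, a quarter of the amount in the vehicle wells. If DMSO stimulated the cells, those vehicle wells should count high, yet they are the baseline. If it suppressed them, counts should fall as more stock is added, yet they rise. These cells also generally tolerate 0.1% DMSO well, so a fourfold solvent effect is implausible. DMSO does not explain the result.

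The increase is small in absolute terms, but a fourfold change is well beyond the usual scatter of triplicate wells. Its steady dependence on dose and its consistency across five donors make chance an unlikely explanation. Since the 2-OH wells received no added mitogen, the response reflects stimulation of otherwise resting cultures.

The figures support the conclusion that 2-OH causes a modest, reproducible, dose-dependent increase in mononuclear cell proliferation, measured as DNA synthesis, reaching about fourfold at 25 μM and remaining far weaker than phytohaemagglutinin.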